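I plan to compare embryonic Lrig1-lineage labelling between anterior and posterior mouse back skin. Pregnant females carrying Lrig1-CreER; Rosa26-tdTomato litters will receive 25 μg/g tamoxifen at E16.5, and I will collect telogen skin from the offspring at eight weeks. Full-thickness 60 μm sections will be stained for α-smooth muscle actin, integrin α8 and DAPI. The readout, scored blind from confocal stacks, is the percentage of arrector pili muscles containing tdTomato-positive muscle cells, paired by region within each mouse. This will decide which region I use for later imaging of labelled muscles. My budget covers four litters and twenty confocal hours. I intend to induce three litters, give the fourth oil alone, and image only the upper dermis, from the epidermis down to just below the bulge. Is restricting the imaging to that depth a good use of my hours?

Each arrector pili runs from its attachment at the bulge up towards the epidermis, so the window should contain the whole structure I am scoring. Going deeper would mostly add fat, vessels and panniculus carnosus, none of which enters the percentage.

Could the same window sample the two regions unequally? Dermal thickness may vary along the back, but my lower boundary follows the bulge, so it moves with the anatomy. Anagen would change follicle geometry, but I am collecting telogen skin. Antibody penetration and signal loss depend on distance through the 60 μm section, and imaging further towards the fat would improve neither. Sectioning will clip some muscles, and larger muscles offer more chances to find a red cell, but a deeper field would not alter that either.

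Anterior and posterior skin may also be at slightly different developmental stages at E16.5, so one pulse could catch different proportions of Lrig1-expressing precursors. That would complicate a claim that the muscles have different origins. I only want to know where this induction gives me the higher proportion of labelled muscles, though, and an advantage due to timing is just as useful for that.

The upper dermis will contain labelled fibroblasts and follicle epithelium close to the muscles. Optical sections with smooth muscle actin, integrin α8 and DAPI should let me separate those from labelled muscle cells, while shape and attachment distinguish vessels. Variation in tamoxifen delivery between litters is largely absorbed by pairing within each mouse, and the oil litter will show whether there is appreciable leak in the same window.

I am confident that deeper imaging would buy nothing for this decision. With twenty hours, precision depends on how many mice and muscles I get through, and the smaller field gives me more of both. I will image from the epidermis to just below the bulge, as planned.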